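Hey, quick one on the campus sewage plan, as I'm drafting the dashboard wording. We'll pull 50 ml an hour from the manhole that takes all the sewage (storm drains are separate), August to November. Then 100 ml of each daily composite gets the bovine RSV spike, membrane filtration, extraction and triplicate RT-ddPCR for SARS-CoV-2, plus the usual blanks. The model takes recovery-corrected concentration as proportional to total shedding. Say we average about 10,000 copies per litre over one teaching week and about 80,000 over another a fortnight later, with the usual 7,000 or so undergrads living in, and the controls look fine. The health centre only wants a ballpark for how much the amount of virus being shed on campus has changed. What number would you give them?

The amount of virus passing the manhole is concentration multiplied by sewage flow, so the concentration ratio tracks shedding provided that flow is similar in the two weeks. Dilution is therefore the first thing to consider. Here both are teaching weeks, only a fortnight apart, with the same resident population and separate storm drains. Some groundwater infiltration or change in water use is possible, but a rough 10–20% difference in flow would only move the answer to between about sixfold and tenfold. Erasing the rise would require flow to fall to an eighth, which is implausible on an occupied campus.

Sampling is the other consideration. Fixed hourly portions give quiet night hours the same weight as busy mornings and can miss brief pulses from individual shedders. However, the weighting bias should be similar in both weeks and largely cancel in the ratio, while a week of composites contains 168 portions, which smooths the pulses considerably. With recovery corrected and the controls behaving, the remaining measurement noise blurs the exact figure but is unlikely to approach the size of this change.

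The number to give is about eightfold, from 80,000 divided by 10,000. Suitable dashboard wording would be: "Wastewater measurements suggest that the amount of SARS-CoV-2 being shed on campus was roughly eight times as high as two weeks earlier." The wording should stay with virus shed, since people shed very different amounts and the number infected need not have risen by the same factor.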